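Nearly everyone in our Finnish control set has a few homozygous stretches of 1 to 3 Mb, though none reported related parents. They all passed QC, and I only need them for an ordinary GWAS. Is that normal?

Yes, that's normal, and you can keep them all. Homozygous stretches of 1 to 3 Mb turn up in essentially every human population, and Finns have more than most Europeans because of their small founding population and later regional bottlenecks, especially in the north and east. Runs that short usually trace to shared ancestors dozens of generations back, so they fit perfectly well with unrelated parents. A child of first cousins looks quite different, typically having several runs over 10 Mb and around 6% of the genome in runs.

You don't need to mask the stretches or adjust for them in an additive GWAS. The usual precautions for a Finnish sample are enough:

- Include about ten principal components, calculated on LD-pruned SNPs in cases and controls together. Check that the two groups overlap on the plot, because the genetic difference between eastern and western Finland is large enough to confound an association.

- Check relatedness between participants, if your QC didn't already. Either remove one of each pair with KING kinship above 0.0884, or keep them and use SAIGE or REGENIE.

- If you're imputing, use a reference panel with good Finnish representation, which helps with variants that are rare elsewhere.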